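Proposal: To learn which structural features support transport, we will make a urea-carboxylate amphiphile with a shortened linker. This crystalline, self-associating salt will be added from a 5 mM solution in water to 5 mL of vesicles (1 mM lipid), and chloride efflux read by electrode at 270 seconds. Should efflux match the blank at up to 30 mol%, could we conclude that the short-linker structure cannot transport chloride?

Review: The inference attributes to molecular structure a result obtained from one formulation. For molecules that bind each other, formulation is a separate variable, because it can alter their state on arrival. Here the linker might be blamed for an effect of the water stock: related salts can fail this assay from plain water although they are active from DMSO. The evidence across laboratories is inconsistent, and some retain their potency from 95:5 water/ethanol in a pH-gradient assay, a difference that remains unexplained.

The applicants should make 5 mM in neat DMSO their standard stock, adding 100–300 µL directly, as far as leakage in matched blanks allows. They should compare both aqueous solvents at equal doses within one vesicle batch. Only if DMSO delivery also fails should they report no detectable activity, specifying stock solvents and concentration.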